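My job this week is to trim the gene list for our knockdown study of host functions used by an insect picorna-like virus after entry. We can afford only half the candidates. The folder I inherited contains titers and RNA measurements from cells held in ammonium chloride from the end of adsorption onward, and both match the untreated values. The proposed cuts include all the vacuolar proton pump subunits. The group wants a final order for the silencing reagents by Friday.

Dropping the pump genes assumes that acidification does nothing after entry, and the folder cannot tell me that. Every treated culture received the drug early. Yields can survive that regimen yet collapse when an identical dose is introduced during rapid multiplication. If I remove these genes now, our study will never get a chance to correct the mistake.

Before ordering, I need to locate the steep part of a one-cycle curve. I will dose separate wells after adsorption and then just before, halfway through, at the end of and well beyond that stretch. Each gets a handling control, and all share a harvest. I will compare log10(treated/control) for titer and RNA across starting times, with a vesicle pH probe alongside.

If a later dose inhibits, the pump subunits stay, with higher priority if bafilomycin does the same. If no start time matters and the probe confirms neutralization, I have grounds to cut them. I do not know how common such hidden windows are, so if Friday comes first, I will keep a couple of subunits and mark the question unresolved.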